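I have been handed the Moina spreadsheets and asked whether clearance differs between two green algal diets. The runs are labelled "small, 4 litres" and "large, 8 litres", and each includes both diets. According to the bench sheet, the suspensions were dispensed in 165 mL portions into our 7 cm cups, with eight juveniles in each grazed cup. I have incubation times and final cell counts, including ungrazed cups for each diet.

Would the larger runs have changed how the animals swam? If they had meant deeper water relative to width, I would expect slower swimming and lower clearance, and wider vessels would generally do the reverse. But every animal was in 165 mL in the same kind of cup. Batch size never changed the depth-to-diameter ratio.

I'll do the ordinary calculation, then. I'll take the natural log of each diet's final ungrazed count over its grazed count, multiply by 165 mL, and divide by eight animals and the elapsed time. Then I'll compare diets, blocking by run.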